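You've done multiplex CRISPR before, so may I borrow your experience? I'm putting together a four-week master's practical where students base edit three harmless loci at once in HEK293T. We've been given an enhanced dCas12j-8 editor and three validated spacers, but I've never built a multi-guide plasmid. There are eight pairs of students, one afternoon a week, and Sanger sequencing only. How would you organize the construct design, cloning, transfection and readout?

I haven't worked at a bench, but I'd use one Golden Gate reaction to build a guide plasmid, then cotransfect it with the editor. Use one U6 promoter, three repeat-spacer units and a terminator. Although Cas12j needs its RuvC site to process arrays in vitro, the dead editor can use a plain array in HEK293T, so you can skip extra promoters, tRNAs and ribozymes. The insert is only about 175 bases plus cloning ends.

Before term, order it as three oligo pairs with distinct overhangs, pilot everything, and save backup plasmid and edited lysate. Check that your array edits about as well as three pooled single-guide plasmids at equal total guide DNA.

1. In week one, students assemble the phosphorylated, annealed oligos into a U6 color dropout vector at 2:1 insert to vector and transform a recombination-deficient strain. Staff pick three colonies per pair.
2. In week two, they miniprep, digest and submit for Sanger sequencing, using a U6 primer.
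3. In week three, they transfect 24-well cultures at 70% confluence with 375 ng editor and 125 ng guide plasmid. Each pair runs their construct, your reference and an editor-only control. Staff freeze cells at 72 hours.
4. In week four, they lyse cells, amplify 400 to 600 bp around each target and submit for sequencing. The 72 reactions fit one plate.

Set EditR analysis as homework, practicing on your pilot traces during the PCR. Sanger is unreliable below about 5%, so aim for at least 15% in the pilot, adding selection if needed. If assembly proves troublesome or the array underperforms, pool the three single-guide plasmids.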